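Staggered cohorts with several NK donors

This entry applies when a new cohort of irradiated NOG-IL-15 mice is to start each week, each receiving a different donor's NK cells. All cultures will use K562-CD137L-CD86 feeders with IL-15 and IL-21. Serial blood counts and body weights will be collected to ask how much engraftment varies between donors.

The usual practice is to supply cytokines until harvest, but cells prepared that way make recipients lose weight 24–48 hours after injection. Severity depends on the donor, so an uneventful first cohort can be followed by a very sick second one.

1. Wash every culture on day 11 and keep it in cytokine-free medium until day 14. A final rest of 2–4 days prevents the loss without reducing persistence or antibody-dependent antitumor activity.
2. Give 0.9 Gy four days before transfer, because this strain tolerates 1.5 Gy poorly.
3. Include irradiated vehicle recipients each week, since protection is not established for every donor.
4. Inject ten million cells intravenously at once. Splitting the dose in two leaves fewer NK cells in blood and spleen.
5. Weigh beforehand and daily for at least three days to cover the vulnerable period, applying approved humane endpoints.
6. If cell and vehicle recipients decline alike, review irradiation and handling. If only cell recipients decline, start by trying a longer rest or replacing that donor.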